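A clinical microbiologist would naturally assume that oxidase tests which pass the standard controls are interchangeable. For unknown reasons, however, two brands can disagree on Stenotrophomonas maltophilia, sending identification software to the wrong species. Retesting with the same brand cannot expose the bias.

Physiologists face something similar when euthanising rats. One pentobarbital product nearly silences the artery lining's response to flow, whereas another leaves it intact, perhaps owing to their additives. Using more rats only makes the silence more convincing. In both fields, repetition preserves an error that comes with the product.

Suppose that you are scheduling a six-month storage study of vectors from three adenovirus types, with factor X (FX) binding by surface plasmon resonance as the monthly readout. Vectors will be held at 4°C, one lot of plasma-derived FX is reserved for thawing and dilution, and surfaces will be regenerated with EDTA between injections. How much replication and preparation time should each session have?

All these replicates would draw on one product, so their agreement cannot vouch for it. Plasma FX may contain active factor Xa, which interferes with measurements on certain adenovirus types, possibly by cleaving the capsid. A well-behaved type, like a standard oxidase control, says nothing about the others. The error could run either way, and might be reported as poor stability in storage. Changing brands, which helps in the cases above, is no assurance here, since another plasma product may also contain Xa. Allow time to inactivate it before adding replicates.

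1. Start the day before each session. Treat the FX for every vector with 125 µM GGACK, an irreversible inhibitor, for 30 minutes on ice.
2. Dialyze FX and vectors separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4.
3. Measure FX at 280 nm, and check for residual Xa with a chromogenic substrate.
4. On fresh surfaces, run at least four concentrations per vector, duplicating one to reveal any changing response.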